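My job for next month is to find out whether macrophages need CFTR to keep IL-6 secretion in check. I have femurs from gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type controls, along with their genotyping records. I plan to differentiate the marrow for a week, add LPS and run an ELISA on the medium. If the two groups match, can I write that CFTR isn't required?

No, I can't. Marrow-derived macrophages from this strain express the human CFTR transgene despite its intestinal promoter, so both my groups would contain CFTR. Genotyping won't reveal that.

I'll run RT-PCR on DNase-treated RNA from both differentiated cultures, with primers recognizing mouse and human CFTR, and sequence the products. Human sequence in the knockout, with a blank control lacking reverse transcriptase, shows expression.

For the IL-6 question, I'll first try Cftr-null donors without the transgene. They may or may not respond differently, and they often die young, so I'll request just a few.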